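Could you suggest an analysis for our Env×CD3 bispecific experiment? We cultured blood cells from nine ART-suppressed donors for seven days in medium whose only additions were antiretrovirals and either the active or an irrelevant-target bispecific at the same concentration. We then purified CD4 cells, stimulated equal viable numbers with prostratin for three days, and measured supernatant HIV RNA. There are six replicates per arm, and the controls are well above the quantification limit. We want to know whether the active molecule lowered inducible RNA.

Compare active with control directly. When cells are pretreated with a PKC agonist, that exposure can lower their later response and hide a bispecific's effect. Your cells first met prostratin at the final readout, so that concern does not apply, and your two arms are sufficient.

For each donor, calculate the percentage reduction as 100 × (1 − active/control) from replicate medians, and run a rank test. Report all nine individually and together. Describe any decrease as reduced inducible RNA, since this measurement alone does not prove that infected cells died.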